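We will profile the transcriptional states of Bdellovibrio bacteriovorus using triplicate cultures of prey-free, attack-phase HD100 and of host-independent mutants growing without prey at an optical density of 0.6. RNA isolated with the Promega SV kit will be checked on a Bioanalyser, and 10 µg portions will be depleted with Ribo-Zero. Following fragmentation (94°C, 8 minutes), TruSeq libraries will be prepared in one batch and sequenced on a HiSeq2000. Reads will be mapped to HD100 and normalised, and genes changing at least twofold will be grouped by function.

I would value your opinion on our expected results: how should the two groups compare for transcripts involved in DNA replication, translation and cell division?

Let's start with what each population is doing. Attack-phase cells swim and search for prey, but they neither replicate their chromosome nor divide. Growing host-independent cells run much of the programme normally used inside prey, making ribosomes, copying DNA, elongating and septating. Although both cultures lack prey, we are comparing non-growing cells with growing ones.

Could our method and twofold cutoff manufacture that contrast? Depletion, fragmentation and library preparation favour some sequences, but we compare each gene with itself in libraries made together, so those biases largely cancel. To erase or reverse the pattern, we would need a severalfold, group-specific bias across dozens of functionally related genes, and nothing here suggests one. The cutoff will mainly affect borderline genes. Normalisation gives us relative abundance, and a few very abundant attack-phase RNAs could distort total-count scaling, so we should use a method robust to composition. That matters more for exact fold changes than for the direction of this contrast.

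We should also ask whether the mutant cultures represent growth cleanly. They are asynchronous and can contain attack-like cells alongside filaments. That dilutes the difference, but growing cells would have to supply very little of the RNA to hide it. In a growing culture, the larger, RNA-rich filaments should contribute a substantial share.

We therefore expect all three categories to be higher in the host-independent cultures, with many genes comfortably beyond twofold. Ribosomal proteins and elongation factors should give the clearest signal, accompanied by replication genes such as dnaA, dnaN and gyrB, and division genes such as ftsZ and ftsA. Attack-phase cells should have low levels of these transcripts, while retaining some translation capacity, and should be relatively enriched for flagellar and chemotaxis transcripts.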